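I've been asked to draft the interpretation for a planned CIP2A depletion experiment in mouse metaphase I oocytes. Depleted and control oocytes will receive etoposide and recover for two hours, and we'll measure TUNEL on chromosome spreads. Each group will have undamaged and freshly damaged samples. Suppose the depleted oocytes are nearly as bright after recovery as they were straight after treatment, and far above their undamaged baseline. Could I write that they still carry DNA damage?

The TUNEL problem I know of in these cells involves a low reading. During recovery from etoposide in nocodazole, the signal drops further than usual while the DNA stays substantially damaged, so it takes a comet assay to judge repair.

My statement would rest on a signal that stays high. Missing some breaks can dim a spread, but it cannot make one bright. Whatever lies behind that under-detection, it could not produce this reading, and a persistently high signal is what CIP2A depletion is known to give. I can read TUNEL in the ordinary way, without spending oocytes on comets.

I'll label the samples together, keep the imaging settings fixed and subtract background. For each replicate, I'll express the signal left as (recovered − undamaged)/(freshly damaged − undamaged), using the depleted oocytes' own reference samples, and show the control group alongside.

With that fraction staying near one across replicates, I'll write that DNA damage persists in CIP2A-depleted oocytes two hours after etoposide.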